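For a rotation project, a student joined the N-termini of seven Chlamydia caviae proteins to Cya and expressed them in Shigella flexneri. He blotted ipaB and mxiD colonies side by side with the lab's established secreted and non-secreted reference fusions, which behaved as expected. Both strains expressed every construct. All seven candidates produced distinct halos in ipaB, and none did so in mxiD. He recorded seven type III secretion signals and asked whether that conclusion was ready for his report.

His conclusion stands. Colony screens mislead when a candidate without a halo is declared to lack a signal, because secreted fusions often go undetected on plates. Such a candidate needs a liquid-culture test, with the amount released judged against the amount made. Here, every candidate gave a halo in ipaB alone, so there is no missing halo to investigate. That pattern is sufficient for a positive call, and he can finish in the ordinary way.

First, he should present each ipaB image beside its mxiD partner. The ipaB strain secretes constitutively, whereas mxiD lacks a working apparatus, so the pair shows that release depends on type III secretion. He should include the expression results, which show that the mxiD colonies had the protein available to release.

Second, he should show the reference fusions from the same experiment. They let a reader see what secretion and retention look like under his blotting conditions.

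Third, he should enter "signal" for each of the seven and name the colony blot as the supporting assay. He should also state which residues were fused, since the result applies to that segment. There is no need to prepare concentrated supernatants to support these calls.

Fourth, he should address specificity. False positives are thought to be uncommon, at less than about one in twenty, but that rate may not carry over to every source organism. Fusions from cytosolic C. caviae proteins are the appropriate check, and he should say whether the lab has run them.

Last, he should keep the claim within what was measured. A suitable sentence is, "All seven N-terminal segments directed type III-dependent secretion of Cya in Shigella, as detected by colony blot." Whether C. caviae delivers the full-length proteins to a host cell is a separate question requiring its own evidence. With that wording, the report can go ahead.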